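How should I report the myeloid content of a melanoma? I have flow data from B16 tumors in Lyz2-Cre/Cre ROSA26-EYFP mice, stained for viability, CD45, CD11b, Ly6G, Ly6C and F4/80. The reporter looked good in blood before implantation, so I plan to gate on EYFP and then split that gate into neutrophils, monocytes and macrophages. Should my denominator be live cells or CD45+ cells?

Define the populations by antibodies first, and report them as fractions of live CD45+ cells. Even homozygous Lyz2-Cre can label much less inside a tumor than in healthy blood. An EYFP gate might retain only a fifth of neutrophils and half of monocytes and macrophages, distorting both totals and proportions. The same animal can have better-labeled lung neutrophils and almost fully labeled alveolar macrophages.

Those rough figures come from one mammary model, and other labs' experience is mixed. Check your melanomas by measuring EYFP within each population, setting the threshold with a Cre-negative tumor.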